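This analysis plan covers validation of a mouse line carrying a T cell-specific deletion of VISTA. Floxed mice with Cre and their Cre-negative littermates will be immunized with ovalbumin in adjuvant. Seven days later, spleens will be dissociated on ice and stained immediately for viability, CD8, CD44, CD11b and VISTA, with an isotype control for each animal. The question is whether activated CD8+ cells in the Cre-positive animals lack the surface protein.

These cells go from spleen to stain with no time in culture. Activated mouse CD8+ cells lose surface VISTA within a day when reseeded below about 3 × 10⁶/mL, which can make controls resemble knockouts. Nothing is reseeded here, so the standard analysis applies.

We will gate live, single, CD44-high CD8+ cells and subtract isotype from VISTA median fluorescence. Treating each mouse as one replicate, we will report the genotype difference with a confidence interval. Background staining in Cre-positive mice, alongside clear staining in littermates, will be read as successful deletion.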